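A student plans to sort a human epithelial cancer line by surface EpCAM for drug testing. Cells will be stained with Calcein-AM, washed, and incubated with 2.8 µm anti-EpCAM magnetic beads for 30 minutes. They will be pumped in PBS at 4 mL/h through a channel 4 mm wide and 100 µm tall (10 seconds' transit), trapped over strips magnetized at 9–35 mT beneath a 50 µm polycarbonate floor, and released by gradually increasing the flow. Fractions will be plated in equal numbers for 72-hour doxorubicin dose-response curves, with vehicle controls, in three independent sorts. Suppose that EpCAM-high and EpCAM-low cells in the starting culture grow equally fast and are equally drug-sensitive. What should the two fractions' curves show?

Since we start with equally sensitive cells, the curves can only separate if sorting treats the fractions differently. The high fraction carries more beads and leaves at a faster flow, so let's size those two differences.

Our 4 mL/h through a 0.4 mm² cross-section gives about 3 mm/s and a wall shear stress of roughly 0.17 Pa. Even a tenfold increase for release gives under 2 Pa, comparable to arterial shear and well below what normally ruptures cells in a brief exposure. The channel holds about 11 µL and is refreshed every ten seconds, so trapped cells won't exhaust their surroundings. The high fraction waits longer in PBS, but tens of extra minutes should matter little against three days in medium.

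Could the beads soak up doxorubicin? Suppose we plate 5,000 cells with ten beads each. At about 25 µm² per bead, we have roughly 0.01 cm² of surface, and a packed drug monolayer would hold around 2 pmol. A 100 µL well at 100 nM to 1 µM contains 10 to 100 pmol. Even that generous coverage would remove only about 2 to 20%, and beads already coated with antibody and serum protein should take much less. To shift the IC50 twofold, we would need to lose half the drug. Any modest effect of beads on attachment or growth is largely removed by normalizing each fraction to its own vehicle wells.

We should therefore see essentially overlapping dose-response curves, with the same IC50 and maximal killing within experimental scatter, and similar growth in the vehicle wells. Nothing in this sort is likely to manufacture an EpCAM-dependent difference in doxorubicin sensitivity.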